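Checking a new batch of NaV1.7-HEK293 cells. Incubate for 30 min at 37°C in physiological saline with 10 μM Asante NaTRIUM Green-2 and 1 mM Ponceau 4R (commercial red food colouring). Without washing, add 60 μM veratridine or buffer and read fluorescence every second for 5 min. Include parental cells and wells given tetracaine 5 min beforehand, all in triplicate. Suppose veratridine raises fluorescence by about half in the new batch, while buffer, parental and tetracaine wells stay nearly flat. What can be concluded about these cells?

Asante NaTRIUM Green-2, loaded as its membrane-permeant ester, is trapped in cells and brightens when it binds sodium. Ponceau 4R is a highly charged dye that stays outside and suppresses extracellular fluorescence, which is why no wash is needed. Veratridine holds voltage-gated sodium channels open, allowing enough sodium to enter over seconds to minutes to raise the signal. Tetracaine blocks these channels.

A rise of about half therefore indicates sodium entry through functional channels. The flat buffer wells exclude an addition artefact or drift, the flat parental wells tie the response to the introduced channel, and the tetracaine wells show that it can be blocked as expected.

Could 1 mM food colouring, or its excipients, be affecting the channels? It is present in every well, and it produces no response with buffer alone. Partial block would shrink the veratridine signal, and a shift in gating might change its size or speed. Neither could create a response that requires both the transfected cells and veratridine and is abolished by tetracaine. To defeat this check, the colouring would have to suppress the response, and it plainly has not.

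The new batch expresses functional, veratridine-responsive, tetracaine-sensitive sodium channels at the cell surface, as expected for NaV1.7. It passes the check and can be used in this assay. Record the roughly 50% rise, with its triplicate spread, as the reference for later passages.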